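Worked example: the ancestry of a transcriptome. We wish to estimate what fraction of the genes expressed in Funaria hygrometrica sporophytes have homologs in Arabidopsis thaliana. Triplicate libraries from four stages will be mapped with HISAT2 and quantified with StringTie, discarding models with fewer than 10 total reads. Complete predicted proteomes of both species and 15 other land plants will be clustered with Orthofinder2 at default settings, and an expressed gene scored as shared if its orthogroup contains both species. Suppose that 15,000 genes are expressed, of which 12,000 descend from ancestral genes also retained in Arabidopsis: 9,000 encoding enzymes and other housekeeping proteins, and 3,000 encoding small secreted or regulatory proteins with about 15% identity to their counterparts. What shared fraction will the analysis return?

The obvious calculation is 12,000 out of 15,000, or 80%. That is the true shared fraction, and the analysis would return it if every surviving relationship could be recognised from sequence.

However, Orthofinder builds its groups from pairwise similarity searches, using DIAMOND by default, so it can only cluster proteins connected by significant hits. The 9,000 housekeeping proteins should generally be conserved enough to pass. The other 3,000 are a different matter. Pairwise detection becomes unreliable at roughly 20–30% identity, and a small protein at 15% offers too little signal to stand out from chance alignments. The 15 other plants may supply intermediates that link some families, but they are unlikely to bridge most gaps this wide. Most of these genes will fall into orthogroups lacking Arabidopsis or remain unassigned.

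Losing a few such genes would hardly matter, but here they make up a fifth of the expressed set and a quarter of the shared genes. The apparently unshared set would nearly double, from 3,000 to about 6,000, and would misleadingly suggest that secreted and regulatory proteins are largely moss innovations. Profile searches and structural comparisons could recover some of them, and the rest should be described as having no detected homolog.

The analysis will therefore return roughly 9,000 out of 15,000, or about 60%, well below the true 80%.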